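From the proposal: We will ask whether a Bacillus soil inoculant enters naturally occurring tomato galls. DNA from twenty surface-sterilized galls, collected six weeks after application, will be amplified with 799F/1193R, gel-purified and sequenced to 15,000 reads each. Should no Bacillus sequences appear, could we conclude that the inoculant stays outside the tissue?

Review: Your inference rests on failing to find a minor component in material that consists almost entirely of something else. When the bulk material carries a similar marker, whatever escapes exclusion uses up a fixed number of observations, and the search becomes shallower than it looks.

Here the competing markers are the rRNA genes of tomato chloroplasts and mitochondria. Your V5–V7 primers and gel step can nearly eliminate host reads in poplar and olive, yet leave over 90% in tomato galls. Labs differ, for unknown reasons. If only 1% of your reads were bacterial, you would be searching 150 per gall, and could easily declare a resident organism absent.

Please sequence a pilot and classify its reads first, since chloroplast product can hide in a band of the correct size. If host reads are low, proceed. Otherwise, add blocking oligos to the first PCR, matching the rRNA genes of whichever organelles appear and matching bacteria, especially Bacillus, poorly. Each needs a 3′ C3 spacer to prevent extension. Blocking both organelles can raise the bacterial share about twentyfold in galls, but confirm the gain on about three extracts, with and without blockers, beside a blank. Then order enough sequencing for the bacterial rarefaction curves to flatten, and report any negative against that bacterial depth.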